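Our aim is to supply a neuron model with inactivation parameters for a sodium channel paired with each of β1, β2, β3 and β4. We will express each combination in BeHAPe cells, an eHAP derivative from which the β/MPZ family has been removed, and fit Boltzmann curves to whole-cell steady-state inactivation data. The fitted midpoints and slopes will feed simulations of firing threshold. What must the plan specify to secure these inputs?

Each curve comes from one replated cell whose membrane accepts a tight seal. Standard resuspension in fresh medium blebs BeHAPe cells and makes them unusable, but conditioned medium keeps them smooth. We will therefore maintain a BeHAPe culture for a week beyond confluence in IMDM with 10% fetal calf serum, and refrigerate its 0.22 µm-filtered medium. We will also minimize pipetting, which probably contributes to blebbing. All four groups will be washed, resuspended and replated in that medium, and the simulations will be scheduled after an extended period of low-throughput recording.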